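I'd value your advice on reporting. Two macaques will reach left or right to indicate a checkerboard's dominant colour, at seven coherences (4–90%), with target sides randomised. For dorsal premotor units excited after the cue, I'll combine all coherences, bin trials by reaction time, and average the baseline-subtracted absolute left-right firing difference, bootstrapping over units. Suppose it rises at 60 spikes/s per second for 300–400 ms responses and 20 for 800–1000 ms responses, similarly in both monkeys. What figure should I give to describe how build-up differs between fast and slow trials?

My first thought is that the slow bin will hold more low-coherence trials, and weaker evidence should produce slower build-up. That could account for part of the gap, and would matter if I claimed a relationship with reaction time at fixed difficulty. But the question is how fast and slow trials differ, and difficulty is one of the reasons they are fast or slow. Pooling leaves that description true.

Next I wonder about the absolute value, which turns noise into a positive floor. With roughly 20 spikes/s, a 50 ms window and 50 trials per side, that floor is about 3 spikes/s. Baseline subtraction removes the offset, though the earliest rise is somewhat flattened. Allowing roughly 150 ms before selectivity starts, fast trials gain 60 × 0.2, or 12 spikes/s, and slow trials gain 20 × 0.75, or 15. Both clear the floor comfortably and are far below any firing ceiling. Unequal trial counts could nudge the slopes, but are unlikely to create a threefold gap. The similar endpoints also fit activity reaching a comparable level at different speeds.

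I would report that choice-selective activity builds about three times as fast on 300–400 ms trials as on 800–1000 ms trials: 60 versus 20 spikes/s², a difference of 40 spikes/s². I would give the bootstrap interval, keeping each unit's two bins paired, show each monkey's values, and state that coherences were pooled. Only a further claim of independence from difficulty would need a within-coherence comparison.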